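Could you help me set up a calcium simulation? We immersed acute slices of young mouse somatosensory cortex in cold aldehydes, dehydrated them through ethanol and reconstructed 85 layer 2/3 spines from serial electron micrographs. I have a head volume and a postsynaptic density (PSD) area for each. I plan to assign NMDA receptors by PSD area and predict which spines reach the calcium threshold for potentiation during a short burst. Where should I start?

First multiply your head volumes by 1.81 (diameters by 1.22), and keep the PSD areas as measured. Your processing can leave heads much smaller than high-pressure freezing would while sparing PSDs, so raw volumes could inflate calcium rises about 1.8-fold. Enlarging everything would instead add about 50% too many receptors.

These factors are provisional, and labs disagree. Check them against high-pressure-frozen slices from the same animals as your fixed ones, comparing heads and PSDs separately. Then simulate both geometries to see which spines cross threshold only when uncorrected.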